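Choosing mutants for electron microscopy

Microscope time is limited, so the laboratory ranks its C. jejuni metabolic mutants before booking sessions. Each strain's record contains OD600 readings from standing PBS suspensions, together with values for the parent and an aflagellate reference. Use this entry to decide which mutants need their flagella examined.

1. Keep mutants that settled normally under consideration, because PBS and plain broth can conceal partial flagellar defects.
2. Retest them beside both controls at OD600 1.0 in Mueller-Hinton broth containing 0.002% Tween-20, which can uncover such defects.
3. Compare the percentage loss of OD at the surface after 24 hours standing at room temperature, since differences may fade by 48.
4. Book strains that settle less than the parent first. Also image any poor swimmers, because this recipe has limited validation and cannot establish that flagella are normal.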